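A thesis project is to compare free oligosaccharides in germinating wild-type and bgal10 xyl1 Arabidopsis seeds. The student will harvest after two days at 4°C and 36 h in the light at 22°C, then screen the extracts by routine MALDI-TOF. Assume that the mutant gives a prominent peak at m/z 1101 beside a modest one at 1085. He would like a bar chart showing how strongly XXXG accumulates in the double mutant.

**Question 1. Why would it be a mistake to put both peaks into one XXXG bar?**

Doing so treats 1101 as the potassium adduct of XXXG, at 1101.312. Extracts of germinating bgal10 xyl1 seeds, however, contain oxidized XXXG, which pairs with sodium to give 1101.333. A routine spectrum shows these as one peak. On that evidence alone, he can report only that it represents either ion or a blend of the two.

**Question 2. How can he find out what the peak contains?**

A quick first test is a fresh spot with excess sodium, which ought to lower the ratio of 1101 to 1085 if potassium is responsible. A persistent peak calls for negative-mode LC-MS/MS, which provides the decisive evidence.

He should leave glycanase out of the extraction, adjust to 70% ethanol, and separate by size exclusion in 50 mM ammonium formate containing 0.1% formic acid. In the high-resolution data he must search for two deprotonated ions, unmodified XXXG at 1061.341 and oxidized XXXG at 1077.336. He then selects the heavier one for fragmentation. The oxidized sugar is recognized by a 136 Da cross-ring loss to 941, replacing the familiar 120 Da loss, together with fragments at 131, 149, 293, 353 and 647.

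**Question 3. If the oxidized form is confirmed, what should go into the thesis?**

He can state that the extract contains XXXG with an extra oxygen on a glucose. The source of that oxygen is unsettled, since it could be added by an enzyme in the seed or during extraction. He should therefore include a handling control in which wild-type seeds receive unmodified XXXG before they are ground. Without standards he cannot give a percentage oxidized, because that form may ionize much more readily. His chart should show two separately integrated LC-MS signals per genotype, each normalized to sucrose if sucrose is stable across the samples.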